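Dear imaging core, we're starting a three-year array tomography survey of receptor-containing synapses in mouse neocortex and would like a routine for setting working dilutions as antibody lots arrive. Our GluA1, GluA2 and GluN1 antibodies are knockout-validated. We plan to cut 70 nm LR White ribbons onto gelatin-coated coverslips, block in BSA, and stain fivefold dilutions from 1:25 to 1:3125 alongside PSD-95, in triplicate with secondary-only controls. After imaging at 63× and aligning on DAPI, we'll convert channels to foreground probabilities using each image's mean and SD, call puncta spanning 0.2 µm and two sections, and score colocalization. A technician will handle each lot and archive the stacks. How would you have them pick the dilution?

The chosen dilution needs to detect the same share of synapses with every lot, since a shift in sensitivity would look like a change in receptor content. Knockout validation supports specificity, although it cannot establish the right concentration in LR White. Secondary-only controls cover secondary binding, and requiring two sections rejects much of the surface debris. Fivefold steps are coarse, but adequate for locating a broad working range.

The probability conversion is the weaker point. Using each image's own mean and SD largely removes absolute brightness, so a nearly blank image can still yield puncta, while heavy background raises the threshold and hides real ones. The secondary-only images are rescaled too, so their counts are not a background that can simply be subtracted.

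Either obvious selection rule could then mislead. What would each score do as the antibody runs short? If dilution removes synaptic and nonsynaptic puncta together, the fraction of receptor puncta touching PSD-95 can stay nearly level while most synapses vanish. Its maximum could then be mere scatter. Detected synapses per volume would register that loss, which is what matters to this survey. That count can be inflated by stray label or rescaled noise, but the size rule and PSD-95 requirement limit this, and implausibly high densities would warn of it.

The technician should plot receptor-positive synapses per cubic micrometer, using a fixed probability cutoff, and choose the most dilute condition that preserves the highest density within triplicate scatter. Values far above roughly one per cubic micrometer should be rejected as likely nonspecific. Titrating every lot on one reference block will also expose a lot whose best density falls short.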